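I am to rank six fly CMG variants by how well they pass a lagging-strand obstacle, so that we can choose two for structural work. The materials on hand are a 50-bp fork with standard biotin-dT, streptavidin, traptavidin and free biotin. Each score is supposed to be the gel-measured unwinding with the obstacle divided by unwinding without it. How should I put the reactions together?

A hurried ranking could pick out poor loaders and call them poor at bypass. If I coat the fork first, even wild-type unwinding can drop by half through an effect at loading. My variants might differ in that sensitivity, and dividing by bare-fork yield would not cancel it.

So I will load each variant at 50 nM onto 5 nM bare fork with 0.1 mM ATPγS, for two hours at 37°C. The obstacle goes on next, under saturating conditions from a pilot shift. Then I add an equal volume of 5 mM ATP with excess biotin for 10 minutes at 30°C. I need the bound fraction to match a no-biotin tube, or a high score might just mean late binding.

Which protein should I use? Free biotin strips streptavidin from this attachment in duplex DNA, which would flatter the scores. Without a PEG4 fork, I will take traptavidin and test duplex retention without helicase.

I will run bare and pre-coated controls alongside, but choose the two variants from the helicase-first ratios.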